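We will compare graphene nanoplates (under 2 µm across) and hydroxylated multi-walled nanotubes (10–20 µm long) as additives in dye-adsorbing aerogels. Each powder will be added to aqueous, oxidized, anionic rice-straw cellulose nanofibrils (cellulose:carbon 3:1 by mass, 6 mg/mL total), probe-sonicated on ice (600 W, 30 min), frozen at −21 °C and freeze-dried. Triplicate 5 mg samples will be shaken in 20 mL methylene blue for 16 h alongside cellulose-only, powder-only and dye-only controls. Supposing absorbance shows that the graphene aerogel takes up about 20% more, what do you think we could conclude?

You could conclude that, at this loading and dye concentration, the graphene nanoplates make an aerogel that adsorbs more methylene blue than the hydroxylated nanotubes do, provided the 20% gap clearly exceeds the scatter among triplicates.

Carbon powders clump in water, so it is natural to ask whether the ranking merely reflects which one mixed better. For that to happen, much of one powder, here the nanotubes, would have to remain in aggregates that dye could not enter. Your preparation makes that unlikely. Oxidized cellulose nanofibrils are effective dispersants: their less polar faces associate with the carbon, while their carboxylate groups keep the coated particles apart. You have 4.5 mg/mL of cellulose for only 1.5 mg/mL of carbon, and 30 minutes of probe sonication at 600 W is vigorous treatment. The nanotubes' hydroxyl groups also help them wet, and the fibril network limits settling during freezing. Any small remaining tangles are porous, and a small dye molecule has 16 hours to diffuse into them. Some graphene will remain stacked, but that is a normal property of nanoplates and would reduce their advantage.

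The controls let you interpret the difference. The dye-only sample accounts for fading and losses to the vessel. The cellulose-only aerogel gives the baseline, which should be substantial because anionic cellulose binds this cationic dye well. The powder-only samples show whether the same ranking holds without cellulose.

Report uptake in milligrams of dye per gram of aerogel. Comparing each composite with cellulose alone will tell you whether replacing a quarter of the mass with carbon is worthwhile, and comparing it with the 3:1 weighted average of its ingredients will show whether combining them adds anything. Between the two additives, graphene would be the better choice under these conditions.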